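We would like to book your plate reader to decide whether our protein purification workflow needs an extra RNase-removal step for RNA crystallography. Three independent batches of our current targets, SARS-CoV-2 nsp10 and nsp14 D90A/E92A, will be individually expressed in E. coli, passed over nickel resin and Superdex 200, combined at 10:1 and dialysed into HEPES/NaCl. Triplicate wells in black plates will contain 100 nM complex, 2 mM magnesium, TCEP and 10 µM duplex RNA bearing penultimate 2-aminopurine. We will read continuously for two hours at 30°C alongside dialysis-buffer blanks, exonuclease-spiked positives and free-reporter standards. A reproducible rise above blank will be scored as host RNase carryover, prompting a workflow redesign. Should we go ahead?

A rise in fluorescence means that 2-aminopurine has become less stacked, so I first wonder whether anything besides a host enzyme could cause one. Binding could fray the duplex, but with RNA in hundredfold excess that should give only a small, early offset. Cleavage by the target is harder to exclude. Nsp14 is an exonuclease, supplied here with its activator, magnesium and a suitable substrate for two hours. D90A/E92A should cripple it, yet none of your wells tests whether it is entirely dead. Any remaining activity would appear in all three batches and survive any RNase-removal step.

Deduction takes me no further. What has been observed experimentally with this mutant is that it can produce a lag followed by a slow climb with penultimate 2-aminopurine when nsp10 is present. Support for this is sparse, and other laboratories see no activity in other assays. Nobody knows why, so I would measure it in your preparations.

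I would go ahead with one addition: dialyse a portion of each subunit separately, then run 1 µM nsp10, 100 nM mutant and their mixture side by side. If one subunit alone gives a comparable rise, suspect carryover. If the rise appears only on mixing, residual catalysis is the better explanation, and the result does not justify changing the workflow.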